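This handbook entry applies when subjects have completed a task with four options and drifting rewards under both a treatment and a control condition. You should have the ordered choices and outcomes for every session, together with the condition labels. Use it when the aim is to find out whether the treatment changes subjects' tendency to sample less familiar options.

Subjects generate these sequences by learning rewards, seeking information and repeating recent actions regardless of outcome.

1. Track expected rewards μ with a Kalman filter, because the payoffs drift.

2. Zero a trace at each session's start, then update all options after each choice: H_i ← (1 − α)H_i + α·1[i chosen]. A one-trial bonus misses older repetition, which then mimics avoidance of uncertain options.

3. Set U_i to the number of distinct alternatives chosen since i, or 3 if it is untried. This can equal or outperform Kalman uncertainty, but with two options it would only mark the previous choice.

4. Fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)] hierarchically, with treatment shifts on β, φ, ρ and logit α. The φ shift measures the change in exploration. Include both trace shifts, because weaker or shorter perseveration can otherwise mask a decrease.

5. Cross-validate the four pairings of repetition term and uncertainty measure in each condition, because the count's advantage and the masking rest on little evidence. If α is near 1 in both conditions, the one-trial bonus suffices.

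6. Refit simulations that shift only ρ or α, to ensure that neither is mistaken for φ.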